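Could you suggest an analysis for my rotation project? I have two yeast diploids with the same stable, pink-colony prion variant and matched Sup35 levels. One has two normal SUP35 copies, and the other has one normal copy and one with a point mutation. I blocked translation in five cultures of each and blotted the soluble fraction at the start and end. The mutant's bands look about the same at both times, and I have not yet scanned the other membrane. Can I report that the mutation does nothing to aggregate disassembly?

Scan the wild-type membrane first. Weak-variant aggregates go on capturing monomer without new synthesis, draining the soluble pool. Your steady bands could therefore conceal enough release to cancel that entire loss.

Divide each final soluble signal by its starting value, and test whether the mutant's ratio exceeds the wild-type ratio. It need not exceed 1. Then repeat both strains with and without 3 mM guanidine hydrochloride during the block. Claim enhanced disassembly only if inhibiting Hsp104 this way also significantly lowers the mutant's ratio. A restored decline shows that the protein can still be captured, arguing against simple failure to incorporate.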